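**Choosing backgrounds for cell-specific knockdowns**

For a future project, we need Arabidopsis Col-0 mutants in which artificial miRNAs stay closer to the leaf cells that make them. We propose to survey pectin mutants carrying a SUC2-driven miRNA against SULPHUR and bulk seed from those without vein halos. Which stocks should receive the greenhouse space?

1. Switch the survey to an epidermal ATML1-driven miRNA. Demanding halo loss would eliminate *pmr5* and *pmr6*, which restrict movement yet retain clear, reduced SUC2 halos.

2. Pick stocks whose blades are partly greener than the reporter parent's, because bleaching requires delivery to the mesophyll.

3. Before rejecting a stock for low miRNA, divide its mesophyll level by its epidermal level. Total abundance cannot separate weak production from weak export.

4. Bulk the greener stocks with ratios below the parent's, since these have evidence of the confinement you need.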